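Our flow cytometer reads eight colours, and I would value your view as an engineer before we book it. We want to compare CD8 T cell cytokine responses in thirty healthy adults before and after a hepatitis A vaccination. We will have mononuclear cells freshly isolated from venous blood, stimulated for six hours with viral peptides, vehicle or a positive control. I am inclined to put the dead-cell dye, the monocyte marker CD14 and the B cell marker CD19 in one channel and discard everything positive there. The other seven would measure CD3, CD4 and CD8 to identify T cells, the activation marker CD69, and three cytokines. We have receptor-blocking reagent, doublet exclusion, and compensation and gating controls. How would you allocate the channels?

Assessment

Dead cells, monocytes and B cells are all destined for exclusion, so nothing needed for this comparison is lost by giving them one detector. What matters is whether six hours of stimulation could move responding CD8 T cells into that channel, or let unwanted cells into the final gate.

Monocytes can lose CD14 in culture, and some may become too dim to be discarded. To contaminate the result, though, they would also have to appear positive for CD3 and CD8 and have lymphocyte-like scatter. Receptor blocking reduces the nonspecific antibody binding that could make them look that way, so leakage should be negligible. Conversely, T cells can stick to presenting cells or acquire fragments of their membrane. Doublet exclusion removes most attached pairs, as it would with separate channels, and transferred fragments generally give much less signal than a whole monocyte or B cell.

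Some cells will die during incubation, and their bright viability staining could spread into neighbouring detectors. That spread belongs to the events carrying the dye, which are discarded before cytokines are assessed. The retained live cells carry little dye, and the compensation and gating controls establish their background.

Responding T cells also internalise some CD3 and CD8. Peptide stimulation usually leaves them dimmer but still identifiable with ordinary gates, and CD4 in its own channel helps separate the subsets. CD69 and the cytokines then identify responders against the matched vehicle sample, which accounts for background activation at each visit. Splitting the exclusion markers would improve none of this and would cost a useful measurement.

The proposed allocation is very likely to work well: one channel for the dead-cell dye, CD14 and CD19, and one each for CD3, CD4, CD8, CD69 and the three cytokines. Eight colours are enough, and the booking can go ahead.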